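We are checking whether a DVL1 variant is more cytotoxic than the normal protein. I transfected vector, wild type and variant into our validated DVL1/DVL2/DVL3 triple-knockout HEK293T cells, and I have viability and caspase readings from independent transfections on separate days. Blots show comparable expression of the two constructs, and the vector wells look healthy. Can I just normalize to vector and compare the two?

Yes, that comparison suits your cells. It can mislead when the host still expresses a paralog that does the same job, because added wild type may then become toxic and hide a variant's extra harm. Your line lacks all three Dishevelled proteins, so no such paralog remains and a knockdown arm would add nothing.

Average the technical wells, then divide each construct's reading by the vector reading from the same day. Compare variant with wild type using a paired test on the log ratios, treating each independent transfection as one replicate. Report the fold difference and its confidence interval for both readouts, with the expression blots alongside.

Lower viability and higher caspase activity than both wild type and vector would support a toxic gain of function. A variant that resembles vector is not toxic in this assay, although it could be inactive. If the two constructs are similar, report that you detected no added toxicity at this expression level. Any claim about disease should then be checked at endogenous expression in relevant cells.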